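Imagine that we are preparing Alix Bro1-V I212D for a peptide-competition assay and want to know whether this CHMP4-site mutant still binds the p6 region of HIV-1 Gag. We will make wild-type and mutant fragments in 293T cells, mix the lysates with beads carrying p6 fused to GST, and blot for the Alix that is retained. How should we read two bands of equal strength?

The usual approach is to take a surviving pull-down as proof of intact binding, and its flaw is that a partner held at two sites may come down with only one of them working. Whole Gag is such a partner, since the Bro1 domain binds NC and the V domain binds p6. If we were using whole Gag to declare this mutant selective, we would have to remove each region in turn and compare mutant with wild type.

Now look at what is on our beads. The fusion carries only p6, so it offers Bro1-V a single contact site. Nothing else from Gag is there to compensate if that contact fails, and the band means what it appears to mean.

We therefore use the standard controls. We match the amounts of the two fragments, use equal beads, include GST alone, and keep the exposure unsaturated. If the bands are equal and GST alone is clean, we conclude that the mutant retains p6 binding and proceed to the competition assay.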